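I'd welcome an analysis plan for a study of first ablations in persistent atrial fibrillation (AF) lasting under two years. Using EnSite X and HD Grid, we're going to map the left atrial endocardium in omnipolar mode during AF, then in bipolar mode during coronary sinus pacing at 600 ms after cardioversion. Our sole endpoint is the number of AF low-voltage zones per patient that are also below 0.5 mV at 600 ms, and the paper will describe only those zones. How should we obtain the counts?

Your two maps are enough. A slow reference causes trouble when zones that vanish on it are declared artefact, since most of them return with pacing at 250 ms. Your endpoint concerns only the zones that stay low at 600 ms, known as fixed zones, and you draw no conclusion about the others. The planned map measures exactly that.

Acquire the paced map before ablation, keeping the coronary sinus pacing site and recording settings consistent and accepting beats with 1:1 capture. About 7,500 points per map is a workable target. Leave out the pulmonary veins and mitral annulus, then pair AF and paced points lying less than 3 mm apart along the surface.

State in the protocol how much of an AF zone must overlap paced voltage below 0.5 mV to qualify. Outline the AF zones, apply that rule to each, and total the qualifying zones for every patient. Go ahead with the study as designed, and report the result as the number of fixed low-voltage zones per patient.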